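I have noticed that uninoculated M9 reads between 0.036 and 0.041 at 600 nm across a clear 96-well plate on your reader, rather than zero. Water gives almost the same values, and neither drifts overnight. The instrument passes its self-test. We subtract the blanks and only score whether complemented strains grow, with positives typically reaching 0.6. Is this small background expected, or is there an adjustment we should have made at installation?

Yes, that background is expected, and you haven't missed an installation adjustment. A clear plate containing water or M9 normally reads around 0.04 at 600 nm because the plastic and liquid surface reflect and scatter a little light.

The matching water values show that the medium contributes almost nothing, and a spread of 0.005 is negligible beside positives of 0.6. Carry on subtracting the mean of a few uninoculated wells on each plate and scoring as you do now.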